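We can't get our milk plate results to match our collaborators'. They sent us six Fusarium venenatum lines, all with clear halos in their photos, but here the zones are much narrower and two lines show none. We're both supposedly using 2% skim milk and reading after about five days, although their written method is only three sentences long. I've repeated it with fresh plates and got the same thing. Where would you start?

I'd start by asking what "2% skim milk" means. Powder at 2% w/v gives roughly ten times the casein of liquid milk at 2% v/v, and richer plates show much narrower zones.

Next, compare base medium, since sugar and readily used nitrogen can repress protease, then agar depth, as thick plates clear slowly. Get their temperature, inoculum, actual photo day and any fridge time too, since halos can keep widening while cold stalls growth. If your colonies are wider than theirs, they may be covering the halos, so look underneath. If so, try a week at 4 °C from day three, marking the edges to check that your Fusarium stops spreading.

Then run all six lines on 0.2, 1 and 2% powder, with and without your added nutrients, at 20 ml per plate, reading daily.

If the mismatch persists, swap poured plates and cultures. That separates medium, strain and incubation effects in one go.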